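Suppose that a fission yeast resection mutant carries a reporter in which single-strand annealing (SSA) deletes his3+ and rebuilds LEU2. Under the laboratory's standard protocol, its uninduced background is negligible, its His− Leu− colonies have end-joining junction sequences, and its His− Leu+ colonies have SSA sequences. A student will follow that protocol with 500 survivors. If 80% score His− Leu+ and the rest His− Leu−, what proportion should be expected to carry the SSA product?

Repair is being inferred from growth, and an indirect sign gives too low a figure whenever the event can occur without it. Light scattering, for example, can overlook polymers of a salt-loving microbe's actin, probably because they have not bundled. In the yeast mutant fft3Δ, colonies with the SSA product can similarly fail on the selective replica and be mistaken for end joining.

For that to matter, SSA products must be hiding among the double negatives. In this strain, under this protocol, that class has end-joining junctions, so phenotype and DNA agree. The plates can be read as they stand. Expect about 80% of survivors, or 400 colonies, to carry the SSA product, and report the remaining 20% as end joining, with the usual sampling interval.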